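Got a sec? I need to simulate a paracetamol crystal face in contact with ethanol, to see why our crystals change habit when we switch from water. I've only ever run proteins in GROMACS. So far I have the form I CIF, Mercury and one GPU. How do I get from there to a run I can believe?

I'd simulate the same slabs in both water and ethanol, since habit reflects relative growth rates. Index your crystals first to see which faces change, using Mercury's BFDH morphology as a guide.

CGenFF is a reasonable start, with its ethanol and CHARMM TIP3P water. Export a supercell of whole molecules from Mercury and match each molecule's atom order to the topology. Run the bulk crystal for 10 ns with anisotropic pressure coupling, looking for intact hydrogen bonds and cell lengths within about 3 to 5%. If it fails, try GAFF2.

Cut slabs about 5 nm wide and 4 nm thick, keeping molecules whole (ASE can reorient the cell). Put the face in the xy plane, add 6 nm of solvent, and delete any inserted inside the crystal. Use PME, 2 fs steps with bonds to hydrogen constrained, and force switching from 1.0 to 1.2 nm. Couple pressure along z only. Equilibrate for 2 ns with the crystal restrained, then release it for three 100 ns runs.

Compare solvent density profiles, hydrogen bonds and residence times. Faces that hold solvent tightly tend to grow slowly and become larger, so believe the result if the repeats agree and explain both observed habits. Check those habits at matched supersaturation, because that also changes paracetamol's shape.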